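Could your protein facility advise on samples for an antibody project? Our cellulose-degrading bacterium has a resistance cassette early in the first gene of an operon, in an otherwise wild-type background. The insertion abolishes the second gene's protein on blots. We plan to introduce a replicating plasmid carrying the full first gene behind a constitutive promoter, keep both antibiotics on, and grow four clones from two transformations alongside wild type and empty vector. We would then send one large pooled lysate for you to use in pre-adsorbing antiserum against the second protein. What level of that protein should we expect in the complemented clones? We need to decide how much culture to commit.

The usual expectation would be little or none. An early cassette that abolishes the downstream protein is probably polar, and supplying the first gene from a plasmid does nothing to repair the chromosomal transcript. On that reading, your lysate would be a good antigen-free adsorbent.

But suppose the protein came back. The first protein might stabilize the second or activate its expression, which your blot cannot exclude, although polarity is the simpler explanation. There is also a route that works even with pure polarity. Your plasmid shares nearly the whole first gene with the chromosome downstream of the cassette, and the host is presumably recombination proficient. A single crossover there would put the constitutive promoter and an intact first gene directly ahead of the second gene, switching the rest of the operon back on.

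Would your design prevent that? Both resistance markers survive such an integration, so the antibiotics would not. A replicating plasmid need not integrate, but it offers continual opportunities, and if the operon supports cellulose use, growth on cellulose could strongly enrich the recombinants. Four clones could therefore differ considerably, and one producer would contaminate the pool. That matters here because the antigen would remove the very antibodies you want to keep.

So I expect little or no protein wherever the plasmid stays separate, with a real risk of substantial amounts in some cultures. I cannot predict how often, and I would not commit a large culture of complemented clones. Grow the empty-vector mutant for the adsorbent instead, since it lacks both the shared sequence and any restored first protein. Start with enough for a small adsorption trial, scale from that, and blot the final batch beside wild type before sending it.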